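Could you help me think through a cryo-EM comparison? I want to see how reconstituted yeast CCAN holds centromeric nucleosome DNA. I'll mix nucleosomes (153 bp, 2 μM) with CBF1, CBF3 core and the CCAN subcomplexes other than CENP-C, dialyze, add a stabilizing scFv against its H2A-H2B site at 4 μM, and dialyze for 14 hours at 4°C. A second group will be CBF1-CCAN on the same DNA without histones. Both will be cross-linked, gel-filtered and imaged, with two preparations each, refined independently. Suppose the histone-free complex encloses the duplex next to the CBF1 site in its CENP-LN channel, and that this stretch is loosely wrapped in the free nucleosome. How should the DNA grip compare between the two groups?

The scFv deserves attention first, because it is present in the nucleosome assembly and occupies a surface normally used by CENP-C. It could conceivably push CCAN into encircling unwrapped DNA. However, the histone-free complex already encloses that duplex, so the grip needs no antibody-histone contact, and the stretch is already loosely wrapped, so little energy is needed to expose it. An scFv on the H2A-H2B face stabilizes the histone core and would, if anything, discourage unwrapping. To abolish enclosure, it would have to pin down that DNA end or obstruct CCAN, and neither is likely for a small fragment added after assembly. At 4 μM, it supplies just one copy per nucleosome face. Omitting CENP-C removes a tether and may reduce occupancy or increase mobility, but leaves the CENP-LN channel intact.

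The long, cold dialysis could also let nucleosomes slide or lose H2A-H2B dimers. This would have to affect most particles to obscure the comparison, and cold conditions and the scFv both work against it. CBF1 fixes CCAN's position by sequence, while CBF3 core binds at the separate CDEIII element and is more likely to affect the surrounding architecture than this local grip.

Finally, cross-linking can favour closed states, and a lysine-reactive reagent can neutralize some DNA-binding residues. Acting on a preformed complex, however, it is unlikely to thread DNA into a channel or empty an occupied one. Gel filtration and the air-water interface may remove or damage fragile particles, mainly reducing the yield of intact classes.

The grip should therefore be essentially the same in both groups, with the duplex beside the CBF1 site enclosed in the CENP-LN channel. In the nucleosome complex, that stretch should be peeled away from the histones, with differences mainly in the DNA path beyond the channel. Aligning locally refined maps on CENP-LN will show this best, although similar structures will not establish equal binding strength.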